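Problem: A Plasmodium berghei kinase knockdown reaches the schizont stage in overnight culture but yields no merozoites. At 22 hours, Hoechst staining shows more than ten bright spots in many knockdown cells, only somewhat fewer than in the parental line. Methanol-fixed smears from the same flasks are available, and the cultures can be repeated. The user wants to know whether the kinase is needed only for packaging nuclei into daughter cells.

Action: Stain the smears with Giemsa and count nuclear bodies before blaming packaging. Chromosomes segregate inside an intact envelope, and the last nuclear division accompanies segmentation. One arrested nucleus can therefore contain several Hoechst spots, making a failed division look complete.

Record "Giemsa nuclei" and "Hoechst foci" separately, in bins of 2–5, 6–10 and more than 10. Start with 100 schizonts per stain and line in each of three independent experiments. In the repeats, smear every two hours until after the parent matures to catch a delay, and measure schizont DNA content by flow cytometry. Confirm that the stains roughly agree in segmented parental cells, then compare the lines within each stain.

Interpretation: Normal DNA and many foci with few Giemsa nuclei suggest that the final division failed. Two low counts suggest impaired segregation if DNA is normal, or unfinished replication if it is low. A defect confined to packaging requires normal values throughout.

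Caution: Evidence for this discrepancy is limited, and Giemsa can merge crowded nuclei. Image the nuclear envelope before making a firm claim.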